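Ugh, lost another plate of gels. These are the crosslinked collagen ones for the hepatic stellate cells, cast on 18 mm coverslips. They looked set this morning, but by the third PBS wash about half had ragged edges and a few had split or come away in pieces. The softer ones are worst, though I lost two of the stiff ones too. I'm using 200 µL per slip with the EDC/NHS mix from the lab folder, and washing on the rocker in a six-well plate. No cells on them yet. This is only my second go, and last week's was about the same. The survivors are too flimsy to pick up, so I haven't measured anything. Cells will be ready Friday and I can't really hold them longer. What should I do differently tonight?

Skip the rocker tonight. My best bet is that the washing is tearing them, since an 18 mm slip slides around a six-well plate while PBS sloshes over the gel's edge.

Keep the recipe, dissolve the EDC/NHS just before use, and cast plenty of spares on slips already in their final wells. Let them set overnight in a humid box. Tomorrow, run 3 mL of PBS slowly down the wall and give them five still soaks of 20 to 30 minutes. Pipette off by hand, leaving the gels just covered. Soft gels are often too flimsy to pick up, so only ever lift the glass.

Poor adhesion is the next suspect, especially if edges lift before tearing. If you have APTES, treat half the slips with 2% in ethanol for ten minutes, then rinse well and dry before casting. Poly-L-lysine is a weaker substitute.

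They could also be undercured, so set 200 µL of each mix in a tube and invert it before washing. If it flows, check the pH against the protocol and recast with a fresh bottle of EDC. If it holds, rock two spare slips, and if only those tear, you've found the problem.

As insurance for Friday, cast a set at the same thickness directly in glass-bottomed or ordinary wells, where the walls protect the edges. Soak in medium before seeding.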